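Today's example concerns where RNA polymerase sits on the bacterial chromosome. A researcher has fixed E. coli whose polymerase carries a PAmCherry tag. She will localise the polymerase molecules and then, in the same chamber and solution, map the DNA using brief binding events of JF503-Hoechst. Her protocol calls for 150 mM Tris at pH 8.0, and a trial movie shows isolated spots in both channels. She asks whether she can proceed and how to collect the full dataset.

These two images arise in different ways. A DNA spot appears when a diffusing probe binds and holds still for some tens of milliseconds. A polymerase spot appears when violet light activates a fluorescent protein. Neither process needs a thiol.

Now, when Hoechst–rhodamine probes are used alone, settling for PBS wastes light. They are brighter in 100 mM Tris, 100 mM cysteamine and 10 mM NaCl at pH 8.0, and their binding times are similar, so worry about induced blinking is a poor reason to avoid that mixture.

But look at her tag. Reducing buffers can impair PAmCherry, and she needs those molecules to answer her question. JF503-Hoechst works in thiol-free Tris. Her buffer is therefore the right one, and she should carry on as planned.

First, she permeabilises the fixed cells in 0.5% Triton X-100 for 45–60 minutes, washes them, and adds her 150 mM Tris at pH 8.0.

Second, she records the PALM channel, keeping activation low enough that individual proteins remain separate.

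Third, she introduces the DNA probe at 400 pM in that same buffer. She can raise it towards 800 pM provided the spots do not run into one another. The right amount depends on how the cells were grown, fixed and permeabilised.

Fourth, she takes 10,000–15,000 frames under HILO illumination at 1–5 kW/cm², exposing each for 20–30 ms to suit events of about 20–50 ms.

Fifth, while the localisations are still unmerged, she measures photons per frame and nearest-neighbour precision. She also inspects event durations and makes sure that the DNA localisation rate holds steady.

Finally, she merges consecutive localisations, corrects drift, aligns the channels and overlays them. She reports the precision she actually measured in each channel, since that determines how finely she can place polymerase relative to DNA.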